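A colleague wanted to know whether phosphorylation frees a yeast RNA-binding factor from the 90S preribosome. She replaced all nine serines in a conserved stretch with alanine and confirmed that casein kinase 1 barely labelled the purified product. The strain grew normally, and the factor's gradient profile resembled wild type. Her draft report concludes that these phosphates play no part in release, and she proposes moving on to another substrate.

The conclusion is premature. Her data fit dispensable phosphorylation, but they also fit a factor whose nine substitutions let it detach without the kinase while still doing its job. A less altered protein might hold on and expose the requirement. There is precedent from only one protein, where reduced affinity was not directly measured, so she should treat this as a possibility to test.

The missing controls are partial mutants, which ideally would have accompanied the first strain. She should mutate the likeliest targets together, favouring conserved serines three residues apart. She also needs overlapping pairs from that group, the group extended by one serine, the leftover serines alone, and a glutamate mimic of the group.

I would repeat the growth tests and gradients with all of these beside wild type and her existing strain, then examine RNA processing and phosphorylation in the most retained mutant. If a subset sticks while the nine-site protein cycles, she should deplete the kinase. Continued release of the nine-site protein, with wild type now trapped, would support a bypass.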